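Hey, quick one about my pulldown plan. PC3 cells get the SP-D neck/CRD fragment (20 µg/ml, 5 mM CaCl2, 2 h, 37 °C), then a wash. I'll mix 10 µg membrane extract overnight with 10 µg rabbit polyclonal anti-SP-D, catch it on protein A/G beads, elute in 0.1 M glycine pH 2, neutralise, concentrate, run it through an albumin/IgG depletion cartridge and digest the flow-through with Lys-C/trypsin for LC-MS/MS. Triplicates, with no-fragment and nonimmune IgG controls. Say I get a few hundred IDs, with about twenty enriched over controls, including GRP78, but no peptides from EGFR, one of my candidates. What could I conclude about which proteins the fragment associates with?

To be identified, a partner must stay with the fragment through extraction and capture, leave the beads, and reach the digest. The first possible loss is calcium-dependent binding. The CRD needs calcium to hold glycans, so unless it is maintained in the washes and extraction buffer, glycoprotein partners such as EGFR may be released before capture.

A less obvious loss follows elution. Glycine at pH 2 releases the uncrosslinked antibody along with the fragment and its partners. Neutralising and concentrating this mixture lets the antibody, which generally survives brief acid exposure, bind the fragment again. With 10 µg of antibody against the small amount of fragment in 10 µg of membrane extract, rebinding could be extensive. To the extent that the cartridge captures rabbit IgG, it will then remove the bait too, together with any partners that remained attached or reassociated. The flow-through favours proteins that stayed dissociated and soluble, and a large membrane receptor may also aggregate or stick to the concentrator. Neither control reveals these losses. Scarce SP-D peptides in the flow-through, with bait in the retained fraction, would indicate depletion.

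GRP78 raises a separate question because it binds exposed hydrophobic segments and is abundant in membrane extracts containing ER. It could join the fragment during the overnight incubation and still be enriched over both controls.

The twenty proteins are therefore candidates for direct or indirect association, but probably form an incomplete, biased set, and the missing EGFR peptides do not show that EGFR fails to bind. The better workflow omits the cartridge, maintains calcium, and uses crosslinked antibody with on-bead digestion or denaturing elution. Blotting for SP-D and EGFR in the input, beads, eluate and cartridge fractions would locate the losses, while crosslinking on intact cells would test whether GRP78 associates before lysis.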